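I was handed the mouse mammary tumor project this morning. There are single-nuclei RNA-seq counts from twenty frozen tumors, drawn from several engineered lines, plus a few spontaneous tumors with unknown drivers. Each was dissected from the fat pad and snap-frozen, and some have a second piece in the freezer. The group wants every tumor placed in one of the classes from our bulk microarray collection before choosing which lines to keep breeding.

My first thought is to add up every nucleus, since the arrays measured whole lumps. But that assumes my nuclei mirror each cell type's share of bulk RNA. Pieces vary, some nuclei survive isolation better, and cells hold different amounts of RNA. A preparation full of fibroblasts could land beside fibrous reference tumors whatever its cancer cells are doing.

So the decision that counts is which nuclei go in. I will find the neoplastic ones using markers and inferred copy number, drop fat, stroma, leukocytes and normal ducts, and sum the remaining raw counts per tumor. That is my primary profile. Beside it I will keep an all-nuclei sum and the neoplastic fraction. Integrating by mouse could wipe out differences between lines, so I will skip that.

Next I have to bridge the platforms. Each set gets quantile-normalized to the arrays' log distribution. I will model every reference gene on batch and driver, with zero weight for ungenotyped samples and those dominated by normal gland. For each gene, I will average observed minus genotype-expected expression over my tumors with known drivers, then subtract that offset throughout the set, spontaneous tumors included.

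I will use the original variable genes, filling gaps with the mean of roughly 15 nearest arrays by cosine distance. After centering as the reference was centered, I can project into its unchanged embedding and read classes from labeled neighbors. Any cluster that merely reflects adjacent gland counts as contamination.

Class markers and centroid correlations should back each call. Matching the driver proves less, since I used it in the correction. Where the two profiles conflict, I will prefer the neoplastic one and see which normal cells were plentiful. Sparse tumors get resampled and stay unlabeled if they wander.

Other labs report mixed results, and a class defined mostly by stroma or immune cells could defeat this. I should run bulk on those spare pieces and see which construction finds its partner.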